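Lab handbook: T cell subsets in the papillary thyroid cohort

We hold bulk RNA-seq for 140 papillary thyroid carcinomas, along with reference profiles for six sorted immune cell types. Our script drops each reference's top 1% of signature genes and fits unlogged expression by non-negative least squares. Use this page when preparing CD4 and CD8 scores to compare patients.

1. Correlate CD4 with CD8 across tumors. Pearson r ≤ -0.3 is suspect, because genes extremely expressed in tumors can dominate squared error and shift signal between similar references. Reference trimming misses them.
2. If flagged, list each tumor's highest remaining signature gene before interpreting or merging the subsets. These are the likeliest culprits.
3. Delete all listed genes from every tumor and the reference, so fits stay comparable.
4. Refit, repeating until r exceeds -0.3. Combine the subsets if anticorrelation persists or markers run out.
5. Record deletions and both correlations. Check against staining, since stopping selected the final r.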